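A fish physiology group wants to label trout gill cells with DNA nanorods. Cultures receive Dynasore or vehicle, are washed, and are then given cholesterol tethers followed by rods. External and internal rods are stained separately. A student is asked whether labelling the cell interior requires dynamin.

A quick answer would credit every missing internal rod to blocked entry.

1. What should happen to external staining?

Expect it to fall too, because pretreatment can reduce even tethered binding. This is unconfirmed in trout, so check binding at 4 °C.

2. What should the student calculate?

Calculate background-subtracted Dynasore/vehicle ratios for each stain. A much lower internal ratio suggests impaired entry, while similar declines could reflect attachment alone.

3. What makes the conclusion firmer?

Uptake isn't proportional to binding, so titrate rods in vehicle cultures and compare internal staining at equal external staining.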